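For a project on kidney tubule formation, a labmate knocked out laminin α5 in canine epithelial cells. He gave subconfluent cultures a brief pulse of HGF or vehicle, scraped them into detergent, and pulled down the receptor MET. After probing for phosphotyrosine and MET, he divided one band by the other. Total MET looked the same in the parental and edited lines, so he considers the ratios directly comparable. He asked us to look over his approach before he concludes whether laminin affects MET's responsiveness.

The HGF went onto intact cells, but the MET in the denominator came from dissolved ones. It therefore includes internal receptor that the ligand never met. Cells missing a matrix protein can hold a normal amount of receptor while displaying more or less of it. A smaller display with stronger activation can look like no effect, and a smaller display alone can look like a sluggish receptor.

What he most needs is a measure of the MET available before the pulse. In each repeat, he should do the following.

1. Plate vehicle, HGF and labeling dishes for both lines. Keep HGF out of the labeling dishes, since it promotes MET uptake.
2. Run the pulldown as before, subtracting the vehicle ratio from the HGF ratio. Call this R.
3. Chill the labeling dishes and apply a biotin reagent that cannot cross membranes. Quench it before lysis, save an input sample, and collect the tagged proteins with streptavidin beads.
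4. Divide bead-bound MET by a surface reference, such as transferrin receptor, to get S. Quantify input MET to get T.
5. Divide each quantity by its parental value. Calculate R/S if T remains equal, and R × T/S otherwise, before averaging repeats.
6. Plot that result alongside R and S.

He should verify that the beads recover no MET without biotin, that a cytosolic protein stays off them, and that the reference is steady between lines. Labeling extra HGF-treated dishes would reveal movement during the pulse.

Any difference calls for restoring laminin α5 to see whether both measures recover, probing for surface coreceptors, and rebuilding the system in an unrelated cell type. He should also assay scattering, because cell behavior need not follow activation per receptor.

The result is an index that assumes phosphorylation is proportional to the initial surface supply. It does not prove that laminin acts on MET directly. The approach has had little testing across receptors, so only his own labeling can show whether MET shifts.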